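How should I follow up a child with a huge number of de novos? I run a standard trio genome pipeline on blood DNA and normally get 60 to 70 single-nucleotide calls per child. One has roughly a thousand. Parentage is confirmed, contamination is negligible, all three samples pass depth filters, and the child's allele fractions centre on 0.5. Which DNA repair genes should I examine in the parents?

Best answer: Hold off on genes until you have seen where the calls fall. A parent's blood can be taken over by a clone lacking part of a chromosome. Their gametes still carry that part, so the child inherits ordinary variants that you can barely see in the parent. Every check you list would pass.

Plot calls against genomic position. Real hypermutation scatters them everywhere, whereas this problem piles them into one region. If you find a pile, calculate each parent's heterozygous-to-homozygous ratio there and compare it with other samples. You are looking for one parent with lost heterozygosity and occasional reads supporting the child's alleles, so inspect rejected calls too. Lower depth suggests deletion, but normal depth leaves copy-neutral loss possible. If you are unsure, test another tissue from that parent, where the variants should be heterozygous.

Then mask the region. If what remains suits the parents' ages, you have no evidence of a raised germline rate. A count near a thousand makes this my first suspicion, although too few cases are known to set a cutoff, so let your plot decide.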